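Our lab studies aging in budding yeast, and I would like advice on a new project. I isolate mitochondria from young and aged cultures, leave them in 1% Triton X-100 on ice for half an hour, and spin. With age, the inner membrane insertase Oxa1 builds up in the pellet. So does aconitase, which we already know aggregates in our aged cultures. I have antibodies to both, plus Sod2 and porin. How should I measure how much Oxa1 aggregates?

Oxa1 spans the membrane several times, and your extraction relies on mild detergent alone. It could therefore be pelleting in incompletely extracted membranes or loose assemblies, even while aconitase in the same tube forms resistant aggregates. Sonicating before the spin tests this and may change your answer entirely.

1. Bring young and aged mitochondria to about 1 mg/mL in buffered saline with protease inhibitors and your usual Triton. Extract for 30 minutes on ice.
2. Set aside an input sample and divide the remainder equally.
3. Sonicate one tube from each pair now, in the detergent. Start with eight 5-second pulses on ice and avoid warmth or foam. Sonicating the pellet later in urea cannot replace this, because the fractions have already been separated.
4. Spin all tubes at 20,000 × g for 15 minutes at 4°C and collect the supernatants.
5. Rinse the pellets twice with PBS. Add buffered 8 M urea with 1% SDS to the original lysate volume and shake vigorously for an hour.
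6. Blot equal volumes and calculate the insoluble share as pellet/(pellet + supernatant). Confirm that the fractions sum to the input, and record total Oxa1 separately.

Let your other antibodies set the power. Aconitase should stay in the aged pellet while Sod2 and porin are extracted. If in doubt, add pulses until the Oxa1 share levels off with those controls intact.

If the age-related excess survives, you have support for aggregation. If it is released while aconitase stays behind, describe Oxa1 as detergent-insoluble but sonication-sensitive. Release does not establish that it is properly folded, so present both measurements, especially if weak assemblies interest you.

The evidence for this behavior covers very few proteins and may not carry over to yeast Oxa1. There is no correction factor to borrow, but your paired tubes will show whether it applies.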